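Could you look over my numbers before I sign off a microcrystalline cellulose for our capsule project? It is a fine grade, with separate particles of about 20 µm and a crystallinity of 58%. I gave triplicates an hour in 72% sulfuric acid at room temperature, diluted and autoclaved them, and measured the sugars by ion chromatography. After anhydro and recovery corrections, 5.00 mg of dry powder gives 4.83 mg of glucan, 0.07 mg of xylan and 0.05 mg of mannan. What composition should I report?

Report 96.6% glucan, 1.4% xylan and 1.0% mannan on a dry basis. Your preparation was adequate.

An hour in strong acid can be too little for coarse, agglomerated microcrystalline grades. Some of their cellulose stays solid, so glucan reads low and hemicellulose takes too large a share of the sugars found. Such powders call for ball-milling and four hours of swelling at room temperature, and crystallinity is a poor guide to which ones they are. Yours consists of fine, separate particles, and its polymers add up to 4.95 mg of the 5.00 mg weighed. With 99% accounted for, there is no room for a meaningful undissolved fraction.

Finish in the ordinary way.

1. For each replicate, divide each corrected polymer mass by the dry sample mass and multiply by 100.
2. Give the means and standard deviations, with the total beside them.
3. State the acid strength, swelling time and temperature in the record.

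You can keep the one-hour treatment for this powder, and there is no reason to mill it or repeat the run.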